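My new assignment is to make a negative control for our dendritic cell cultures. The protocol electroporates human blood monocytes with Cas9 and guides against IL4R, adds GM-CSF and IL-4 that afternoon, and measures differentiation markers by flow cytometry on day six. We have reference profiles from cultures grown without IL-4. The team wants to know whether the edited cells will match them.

They might not. Cutting the gene leaves existing receptor on the surface, and these cells meet IL-4 within hours. Some will also escape editing. I am reminded of PLZF-Cre in mouse iNKT cells, where late, partial Il2rb deletion leaves protein behind and development looks normal, although germline loss is severe. That is only an analogy, so I need my own time course.

I will sample when cytokine goes in and daily afterwards, measuring editing and surface receptor. My estimate of remaining protein will be (edited − background) / (same-day mock control − background), using fluorescence intensities. Because the bulk value includes escapees, I will genotype sorted bright and dim cells. I will also watch for a declining edited fraction and test IL-4-induced STAT6 phosphorylation.

The earliest samples matter most. Only if most cells lose receptor before they need IL-4 will I predict a match to cultures without it, which I will run alongside. Otherwise, I will test delaying IL-4. Receptor-negative cells on day six could already have received the signal they needed.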